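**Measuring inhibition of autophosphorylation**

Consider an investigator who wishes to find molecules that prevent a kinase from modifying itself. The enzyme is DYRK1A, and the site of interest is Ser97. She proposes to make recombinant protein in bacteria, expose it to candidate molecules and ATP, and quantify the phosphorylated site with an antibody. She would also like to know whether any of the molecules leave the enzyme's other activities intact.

The important detail is that Ser97 acquires its phosphate while the protein folds. Purified wild type gains essentially none there with ATP, whether it has been expressed in the cold or stripped with phosphatase, and so offers no reaction to inhibit.

The working preparation is the Y319E mutant, induced from a cold-shock vector in E. coli Rosetta(DE3)pLysS with 1 mM IPTG for 24 hours at 6 °C. Cold expression keeps the initial phospho-Ser97 low, and the mutant then gains it with ATP. The likely explanation is that glutamate substitutes for a phosphotyrosine that must form first. With another kinase, an analogous mutant must first be checked beside wild type for solubility, low starting phosphate and a response to ATP.

Compound is added before ATP, and activity is calculated as (compound − no ATP)/(vehicle − no ATP). Tyrosine and peptide phosphorylation are measured too, because a conventional inhibitor can block all three reactions, whereas a folding-selective one can spare these two. The investigator should therefore screen cold-expressed Y319E and confirm her hits by adding them before cell-free translation of wild type.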